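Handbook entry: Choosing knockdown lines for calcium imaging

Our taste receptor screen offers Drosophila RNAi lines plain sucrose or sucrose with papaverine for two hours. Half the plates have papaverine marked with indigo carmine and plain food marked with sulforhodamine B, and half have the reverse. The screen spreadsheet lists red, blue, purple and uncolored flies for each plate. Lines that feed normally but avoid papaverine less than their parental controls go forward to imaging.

Indigo carmine can become less visible over time in papaverine food. Flies that ate only that food may look unfed, and those that ate both may look red. A line that has lost avoidance can therefore seem to retain it, or be rejected as a poor feeder.

1. Rank lines using only plates with papaverine in sulforhodamine B (red). Averaging both pairings merely halves the error.
2. Leave the other plates out. Reassigning uncolored flies misses mixed feeders scored as red, and the fading is known only qualitatively, so no correction factor exists.
3. Require colored flies to make up at least 50% of each retained plate, so that the index represents enough of the group.
4. Calculate (red − blue)/(red + blue + purple). Negative values mean avoidance, so candidates score higher than their parental controls.
5. Test each genotype on red against blue plain sucrose, because dye preference no longer cancels.
6. Repeat lines with too few usable plates before booking imaging. Put red (0.5 mg/mL) with papaverine and blue (0.25 mg/mL) in plain sucrose on every test plate.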